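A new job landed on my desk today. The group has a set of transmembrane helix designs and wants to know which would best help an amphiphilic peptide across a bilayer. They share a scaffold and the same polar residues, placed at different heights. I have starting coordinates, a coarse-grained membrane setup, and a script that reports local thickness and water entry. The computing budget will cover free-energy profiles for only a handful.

Can I just sort the script's output? Not with depth as the variable. Water entry is greatest when polar residues sit partway down, yet crossing generally gets easier all the way to the midplane. A residue there clears tails from the core without wetting it. Neither water nor thickness would give it proper credit, so the main thing I need to add is a tail count.

I'll set up replicas of each helix alone, at least a microsecond apiece, with polyleucine as the baseline and the same bilayer throughout. Anything that slips out of the transmembrane state is out.

For each frame, I'll select tail beads no more than 0.5 nm above or below the membrane center and within 2.0 nm of the helix sideways. Their mean number is T. For water beads, I'll widen the limits to 2.0 nm vertically and 2.5 nm sideways, giving W. Off-center designs also get a look leaflet by leaflet.

Then I want two curves against depth, T(reference) − T(design) and W(design) − W(reference). The first sets my order, and the second settles close calls. I may be chasing changes of a few percent, so both need replica error bars. If those leave things undecided, deeper wins. I mustn't drop a central design because it looks dry.

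How far can I trust this? It's an inference from limited simulations, and other groups' experience is mixed. I'll spend the free-energy budget on my favorites plus the wettest design, which will show whether water would have been the better guide.

Before launching, I should ask whether the cargo is uncharged, helical, and not a pore former, since I can't assume the ranking otherwise. I'll also confirm that the cutoffs suit our membrane and model, and look for differences in aromatics or polar patch compactness. Both counts are blind to direct helix–peptide attraction.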